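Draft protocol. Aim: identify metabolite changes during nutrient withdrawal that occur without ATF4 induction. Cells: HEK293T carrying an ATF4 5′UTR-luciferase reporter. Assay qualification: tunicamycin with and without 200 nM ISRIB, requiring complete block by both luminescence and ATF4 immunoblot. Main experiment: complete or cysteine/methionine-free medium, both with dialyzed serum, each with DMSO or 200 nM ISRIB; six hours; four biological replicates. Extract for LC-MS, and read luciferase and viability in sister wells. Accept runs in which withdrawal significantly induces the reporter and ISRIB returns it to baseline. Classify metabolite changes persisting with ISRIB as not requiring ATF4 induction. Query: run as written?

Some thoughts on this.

The classification depends on ISRIB preventing ATF4 induction during withdrawal, so that is the link I would examine. Dialyzed serum in both media removes the obvious source of stray amino acids, the sister wells cover death from cysteine loss, and 200 nM is ordinarily an effective ISRIB concentration.

Does blocking tunicamycin predict blocking starvation, though? ISRIB supports eIF2B activity only while eIF2α phosphorylation is moderate. Strong stress overwhelms it, and adding more drug does not restore the block. Removing methionine also limits charged initiator tRNA, which can reduce ternary complex by a route that stimulating eIF2B cannot repair. ATF4 could therefore be induced despite ISRIB, even after a perfect tunicamycin qualification.

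Your acceptance rule offers some protection, but if the block fails it will simply reject run after run. An occasional pass would not fully reassure me either. Making luciferase requires the amino acids you have removed, so baseline luminescence could reflect poor synthesis. The reporter also misses changes in endogenous ATF4 transcription and protein stability, and the immunoblot is currently done only with tunicamycin. Metabolite changes driven by residual ATF4 could then be labeled independent of it.

I think incomplete suppression is more likely than not under complete cysteine and methionine withdrawal, although I cannot predict its extent in your cells.

I would not run this as written. Before any LC-MS, repeat the qualification in the actual withdrawal medium at six hours, with and without ISRIB, and blot endogenous ATF4 alongside the reporter. Keep the ISRIB design only if the protein stays at the fed baseline. If it persists, as I expect, make the comparison between ATF4 knockout and matched control cells, each in complete and withdrawal medium.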